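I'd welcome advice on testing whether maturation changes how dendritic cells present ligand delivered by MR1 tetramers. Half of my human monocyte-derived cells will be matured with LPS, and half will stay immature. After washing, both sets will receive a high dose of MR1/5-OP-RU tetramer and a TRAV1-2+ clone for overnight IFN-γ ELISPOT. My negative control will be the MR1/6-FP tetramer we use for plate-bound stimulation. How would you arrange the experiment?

Titrate the control with your clone on both immature and mature cells first. Its silence on coated plates is no assurance, because at high doses with dendritic cells it draws out IFN-γ. How widely that holds is uncertain, as the observation is qualitative and involves a single clone. Give each population both tetramers at your top dose and several lower ones, leaving some wells untreated. Should 6-FP produce extra spots, start by reducing both together, although that fix is unconfirmed. Compare maturation states at one dose where, in both populations, 5-OP-RU stimulates and 6-FP matches the untreated wells.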